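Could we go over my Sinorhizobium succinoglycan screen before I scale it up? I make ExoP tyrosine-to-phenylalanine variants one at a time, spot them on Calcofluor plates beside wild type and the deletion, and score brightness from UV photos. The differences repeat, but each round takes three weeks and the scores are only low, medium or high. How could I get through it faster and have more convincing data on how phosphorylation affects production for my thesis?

I'd build the variants in parallel, make a liquid assay your main readout, and base the phosphorylation claim on strains with the tyrosines intact. In Wzc-like kinases, tail tyrosine hydroxyls can hold subunits together, so phenylalanine may break that contact and imitate phosphorylation. This may not apply to ExoP, so check each variant against a kinase-inactive mutant before treating it as unphosphorylated.

1. Order or mutagenize the whole panel together, including a combined tyrosine mutant, since sites can compensate for each other, and a kinase-inactive Walker A lysine-to-alanine mutant. Mate them into the deletion together, using a low-copy vector and native promoter, alongside wild-type exoP and empty vector. Also delete the likely phosphatase, alone and with the Walker A mutation.
2. Use Calcofluor for triage, since brightness also depends on growth and chain length, which ExoP affects. Spot equal ODs in randomized positions on 0.02% plates. Photograph at fixed, unsaturated exposure and measure intensity relative to each plate's wild type in ImageJ. Your old photos may be usable if settings matched.
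3. Grow at least three independent cultures in mannitol-glutamate medium at 30°C for a fixed four or five days. Assay supernatants with anthrone, normalized to cell protein. Mannitol barely reacts, whereas glucose or sucrose would swamp the signal.
4. For interesting variants, measure high and low molecular weight fractions by gel filtration, or more crudely by stepwise ethanol precipitation.
5. Blot for tagged ExoP and phosphotyrosine, so you can separate lost phosphorylation from lost protein.

More polymer from the inactive kinase and less without the phosphatase indicates that phosphorylation inhibits production, and the reverse indicates stimulation. The double mutant should match the inactive kinase.

Pilot the liquid assay on your existing strains while the constructs are being made. For the thesis, confirm the two or three most informative alleles in the chromosome.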